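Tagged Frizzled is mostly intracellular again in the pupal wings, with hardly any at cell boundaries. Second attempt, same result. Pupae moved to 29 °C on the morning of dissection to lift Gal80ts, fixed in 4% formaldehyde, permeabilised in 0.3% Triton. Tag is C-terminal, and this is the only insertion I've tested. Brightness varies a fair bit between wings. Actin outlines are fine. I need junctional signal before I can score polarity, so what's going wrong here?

My best bet is that I'm fixing too soon. Protein can appear within a couple of hours of lifting Gal80ts, but it starts in the ER, and a junctional pattern takes much longer to build. A morning shift probably catches the first Frizzled still in the ER and Golgi. Uneven onset could also explain the variable brightness.

1. I'll test timing first, comparing same-day, 16 and 24 hour shifts with an unshifted control, all dissected just before prehairs form. That is roughly 28 to 30 hours after puparium formation at 25 °C, but I need to allow for faster development at 29 °C and about half speed at 18 °C.
2. If longer induction gives bright but still internal signal, I may be overloading trafficking. I'd try a weaker driver, or an overnight pulse followed by a few hours at 18 °C.
3. If it stays in the ER at every level, I'll sequence the construct and try another line. C-terminal Frizzled fusions can localise normally, so the tag is a lesser suspect.

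I'll keep fixation unchanged and co-stain for E-cadherin, taking 0.3 µm steps through the junctions, since the apical band is easy to miss. I'll also check around the nuclei with Calnexin, because ER puncta can pass for endosomes.

For scoring, I'll want mosaic expression to tell which cell owns the signal at a boundary, and I should check hair orientation because excess Frizzled disturbs polarity. My fallback is an established low-level Fz-GFP or flip-out Fz-EYFP line.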